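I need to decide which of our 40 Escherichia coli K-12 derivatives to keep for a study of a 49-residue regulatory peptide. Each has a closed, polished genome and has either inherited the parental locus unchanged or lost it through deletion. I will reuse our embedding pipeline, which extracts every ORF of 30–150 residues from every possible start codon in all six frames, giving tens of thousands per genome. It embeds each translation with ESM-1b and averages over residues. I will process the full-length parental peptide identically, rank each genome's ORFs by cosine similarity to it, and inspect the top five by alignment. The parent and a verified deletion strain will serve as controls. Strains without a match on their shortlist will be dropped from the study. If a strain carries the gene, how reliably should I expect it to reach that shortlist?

Each strain has either the unchanged locus or a deletion, so I am searching for an exact copy of the query. The same 49 residues passed through the same model should give the same vector, with a cosine similarity of one apart from rounding. Averaging over residues can blur relationships between short peptides, and ESM-1b might rank a diverged homolog poorly, but neither weakness affects an identical sequence. Tens of thousands of competitors cannot beat the maximum possible score.

What matters, then, is whether the exact peptide gets into the candidate list. A gene caller might skip something this small, but my pipeline enumerates all six frames, and 49 residues is comfortably inside its limits. Keeping only the longest ORF for each stop could add an upstream extension and shift the embedding, but I keep every possible start, so the true one is included. Closed, polished genomes make a contig break or a spurious frameshift very unlikely.

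There could be a mismatch in how an alternative start codon is translated, or whether a stop symbol is retained. However, I am processing the query identically, and the parent control would reveal any such difference as a top score below one. Since every carrier has the same sequence, success in the parent should transfer directly to the others.

Could the true match be crowded out of five places? Nested ORFs from the same locus may score very highly, but they should still fall below the exact copy, and they would point to the right gene anyway. Extra identical copies would also count as matches. Deletion strains will return five best hits regardless, possibly with impressive similarities, but alignment will distinguish unrelated peptides or remnants from a full-length match. The verified deletion strain will show me what that background looks like.

I should expect a carrier to reach the shortlist essentially every time, and in first place or tied for it. I am very confident of that because it follows from sequence identity. I will run the pipeline as planned and drop the strains without a match.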